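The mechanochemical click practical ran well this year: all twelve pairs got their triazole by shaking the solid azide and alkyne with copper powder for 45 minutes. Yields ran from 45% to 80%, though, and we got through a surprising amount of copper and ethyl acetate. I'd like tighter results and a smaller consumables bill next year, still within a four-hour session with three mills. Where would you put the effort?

I'd put the effort into the workup, which probably accounts for most of the scatter and solvent. Have a demonstrator check a few crudes by TLC or NMR. If conversion is complete, the losses are in recovery. If it varies, standardise the balls, frequency and copper batch, and provide preweighed reagents.

Give each pair a fixed ethyl acetate allowance, perhaps three 5 mL portions per millimole, tested beforehand. Shaking the first portion in the closed jar frees caked product. Filter through a small plug and dry to constant mass, since damp samples inflate yields.

Try halving the copper, or replace it with reusable copper balls if conversion holds at 45 minutes. With two jars per mill, twelve pairs need only two rounds, leaving ample time for drying.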